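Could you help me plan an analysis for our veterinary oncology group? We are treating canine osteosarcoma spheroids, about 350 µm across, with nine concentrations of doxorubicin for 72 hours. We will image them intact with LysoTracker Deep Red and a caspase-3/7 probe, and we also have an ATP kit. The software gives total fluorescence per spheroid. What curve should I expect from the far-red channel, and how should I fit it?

Plan for a descending curve. Although doxorubicin can induce senescence, Deep Red labels a spheroid's living outer layers, and reduced growth should outweigh any slight brightening of arrested cells. Expect the decline to start before caspase rises, without an intervening peak. Normalize the totals to vehicle and fit a falling sigmoid, or two downward steps if arrest and killing separate. Take each EC50 halfway down its step. The supporting evidence is narrow and may not extend to canine cells, so measure ATP in the same wells and look for EC50 agreement within about twofold.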